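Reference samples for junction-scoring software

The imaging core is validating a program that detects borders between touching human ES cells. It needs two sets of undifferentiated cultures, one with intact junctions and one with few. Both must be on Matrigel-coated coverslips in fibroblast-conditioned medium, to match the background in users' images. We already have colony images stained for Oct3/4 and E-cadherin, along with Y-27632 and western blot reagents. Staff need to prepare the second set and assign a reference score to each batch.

The usual first attempt is to add the routine 10 µM Y-27632 and look for a weaker E-cadherin band. On Matrigel, however, colonies persist at that dose, and total E-cadherin can remain unchanged even when junctions are lost.

1. Dissociate with trypsin-EDTA and plate about 10,000 cells/cm² in conditioned medium. Sparse plating limits contacts caused by crowding.
2. Maintain the low-junction set in 20 µM Y-27632 until fixation, alongside ordinary colony controls. This is the decisive choice. Inhibiting ROCK lowers the myosin II activity that holds junctions together, but the dose needed depends on the surface.
3. Add a dispersed benchmark on untreated polystyrene, in conditioned medium with continuous 10 µM inhibitor. Cells attach there and grow mostly alone, which shows how low a score your line can reach. Keep mTeSR out of this dish, because the cells would not attach.
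4. Fix on day 2 or 3, before rising density creates clusters. Split any continuing cultures every 3–4 days for the same reason.
5. Label Oct3/4 and E-cadherin together, so that differentiated cells can be excluded.
6. Count Oct3/4-positive cells with a line of E-cadherin at a shared border, and divide by the total Oct3/4-positive count. This cell contact index is the reference score, because it records where the protein lies.
7. Cover about 50–100 cells in at least five areas, and repeat in three independent experiments, since local density varies. Adjust dose and density if treated and control scores overlap.
8. Verify that treated cells retain Nanog as well as Oct3/4, can form all three germ layers, and rebuild colonies on Matrigel after drug withdrawal. Otherwise, the sets might differ in cell identity too.

These conditions rest on one laboratory's work with a few ES lines. Score each new line by hand before using it as a standard, and do not assume that induced pluripotent cells will match.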